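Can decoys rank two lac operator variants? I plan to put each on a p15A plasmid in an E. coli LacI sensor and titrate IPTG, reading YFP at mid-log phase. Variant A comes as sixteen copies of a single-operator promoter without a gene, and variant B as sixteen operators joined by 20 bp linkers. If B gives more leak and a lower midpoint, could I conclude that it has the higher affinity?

Best answer: Your constructs differ both in the binding site and in the DNA around it. How much protein an array captures can depend on either, so an effect of the surroundings is easily credited to the site. A promoter needs no gene in order to start transcription, and that activity may hinder a protein binding there. This mechanism hasn't been established, and the distance between sites could also be responsible.

Only A sits in a promoter, so I would suspect a bias towards B. You could name B the tighter binder when the two are equal, or even when A is better. All you could safely say is that the B construct is the stronger decoy.

For TetR in E. coli, operators standing alone between spacers sequester more repressor than an equal number within intact promoters. That is grounds for checking LacI, though it doesn't guarantee the same ranking. Put both variants into one layout, with sixteen sites, the same set of varied 10–30 bp spacers, no sigma factor binding elements and a downstream terminator. Include your original A array and the empty backbone. Comparing the two A constructs will test for an effect of architecture, and you should rank the variants only from the matched pair.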